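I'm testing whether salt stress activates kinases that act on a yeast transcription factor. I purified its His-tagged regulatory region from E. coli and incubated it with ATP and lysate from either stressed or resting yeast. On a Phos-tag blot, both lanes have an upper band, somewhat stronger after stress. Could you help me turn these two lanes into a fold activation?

Those lanes need a baseline first. E. coli can phosphorylate a recombinant protein even if it has no kinase domain. Any such phosphate would contribute to both upper bands and shrink your apparent activation. How often this happens is poorly documented, so test your preparation.

1. Run the stock, with and without phosphatase treatment, on Phos-tag and ordinary gels. Look for an upper band that is specific to Phos-tag and fades with treatment. If there is none, go to step 4.
2. Treat the batch with untagged alkaline phosphatase until that band stops declining.
3. Repurify on Ni-NTA so that the phosphatase cannot oppose your kinases. Dialyze into kinase buffer without phosphate or EDTA, and recheck the shift.
4. Repeat both reactions from this one batch, adding a lysate-free control and complete mixtures stopped at time zero.
5. Calculate f = upper/(upper + lower), then subtract each reaction's starting f from its final f.

Compare these gains between stressed and resting yeast. A fold change is meaningful only if the resting gain is clearly above zero.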